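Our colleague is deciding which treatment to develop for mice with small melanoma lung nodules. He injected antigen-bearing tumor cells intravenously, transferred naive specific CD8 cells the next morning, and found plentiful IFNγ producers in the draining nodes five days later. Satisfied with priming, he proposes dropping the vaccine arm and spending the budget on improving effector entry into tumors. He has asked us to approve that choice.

Good priming one day after tumor injection is probably an artifact of dying injected cells. Established nodules can trigger recognition yet yield few IFNγ producers, even when tumors are stable and nodes uninvaded. His treatment might therefore have few effectors to recruit.

Reports conflict across laboratories, so he should test this before dropping the vaccine. He should repeat the transfer a week after seeding, with day 1 and unchallenged controls, measuring CD69 at 24 hours and restimulated IFNγ at five days. Normal CD69 with scant IFNγ would mean that priming still needs help.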